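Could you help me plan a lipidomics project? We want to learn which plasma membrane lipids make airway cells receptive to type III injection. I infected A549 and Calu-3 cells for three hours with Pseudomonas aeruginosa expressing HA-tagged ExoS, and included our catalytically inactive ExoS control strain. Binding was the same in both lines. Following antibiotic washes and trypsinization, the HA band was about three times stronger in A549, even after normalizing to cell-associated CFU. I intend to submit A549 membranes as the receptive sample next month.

Before paying for lipidomics, find out whether these lines differ in bacterial uptake. Pseudomonas is mainly extracellular, but lines that bind it equally can internalize severalfold different numbers. Effector inside those bacteria, or secreted by them, survives trypsin. Your CFU denominator pools internal and external organisms, so you could end up attributing lipids associated with entry to injection.

1. Infect both lines on chamber slides with the medium and dose used for the blot. Stop at three hours, and also at an earlier time before rounding begins.
2. Apply an antibody against the bacterial surface to unpermeabilized cells, using a red label. Then fix, permeabilize, and label all bacteria green. Green-only bacteria are internal. Stain HA and actin in other channels.
3. Record internal and external bacteria separately for roughly 150 cells per condition, spread over independent infections. Look for HA concentrated around internal bacteria, which suggests secretion from within.
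4. Divide the A549 value by the Calu-3 value for band intensity, internal bacteria per cell, and external bacteria per cell. This comparison matters most. An internal ratio near three with an external ratio near one points toward uptake, and dividing the band by external counts will not remove that contribution.
5. Collect both blots and counts for the inactive control too, since ExoS activity itself affects entry. Plot signal against uptake, and see whether any condition that evens out uptake also evens out the bands.
6. Blot for the RalA mobility shift. If A549 has more ExoS without more modification, its band may overstate what reaches host targets.

If uptake is comparable or negligible, go ahead with your design. If signal follows uptake, describe A549 as having more cell-associated ExoS alongside greater internalization, and seek a pair with matched uptake for the lipidomics. These checks are correlative, so they cannot show how much ExoS remains within bacteria or rule out some difference in injection.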